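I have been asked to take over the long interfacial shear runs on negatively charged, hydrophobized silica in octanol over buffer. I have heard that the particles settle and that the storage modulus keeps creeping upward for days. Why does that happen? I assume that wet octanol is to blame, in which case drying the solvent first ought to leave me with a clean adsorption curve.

Drying will not be enough. Even with oil that starts at 0.03–0.06 wt% water, the interface turns cloudy in roughly a day and the modulus is still increasing after two.

Part of my assumption holds, since water in octanol does promote settling of this silica. The rest, that the oil draws water from the buffer and the probe feels the resulting sediment, is the likely explanation but has not been demonstrated. Slow adsorption or gelation might contribute too. I therefore cannot assign readings to a film once deposition starts.

What I need most is that starting time. I will leave the dispersion in dry oil, saturated oil and dry oil over buffer for a whole run's duration, copying the cell's material and oil depth, and follow haze, deposit and supernatant concentration. Then I will try the most stable condition and finish my amplitude sweeps before settling begins. If pendant drop tension falls relative to a particle-free blank, I will attribute the early modulus to adsorbed particles. Otherwise I will report it without claiming a film.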